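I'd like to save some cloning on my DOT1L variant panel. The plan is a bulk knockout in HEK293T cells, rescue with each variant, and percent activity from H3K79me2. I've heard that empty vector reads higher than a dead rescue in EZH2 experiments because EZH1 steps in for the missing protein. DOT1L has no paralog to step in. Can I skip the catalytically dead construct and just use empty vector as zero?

My shortcut treats EZH1 as the established cause, and it is only a candidate. In K562, EZH1 protein rises after EZH2 knockout and is lower with active or inactive rescue. But a bulk knockout might also retain working EZH2, which dead protein suppresses by competing for partners or chromatin. That needs no paralog, and my pool could retain working DOT1L.

The gap is known for H3K27me3 CUT&Tag in bulk K562 at day 14 with Y731F, so for DOT1L it is a risk to measure. If it is there, an empty-vector zero could erase my weak variants and make inactive ones negative.

First, I'll clone a catalytically dead DOT1L and run it with empty vector, wild type and the variants, changing only the insert.

Second, I'll treat all arms alike. A working K562 recipe uses 30,000 Cas9-expressing cells with 200 µl guide virus and 200 µl rescue or empty-vector virus, in 700 µl with 8 µg/ml polybrene. Puromycin follows at 10 µg/ml on day 2, sorting for matched expression on day 7, and harvest on day 14. I'll adapt the doses and timing to my cells.

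Third, I'll check expression and assembly. For variants that pass, normalized signal S gives activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead).

Fourth, I'll put empty vector on that scale. A value above zero tells me that the baseline affects my scores.

Finding the cause is optional. With EZH2, I would deplete EZH1 in both baseline arms and confirm its loss. A closing gap would point to EZH1, and a persisting one to leftover EZH2 or another effect of the dead protein. I have no paralog to deplete, and I can score without knowing the mechanism.

So the dead construct goes on the cloning list. If the baselines match, I'll use either. If empty vector is higher, I'll set 0% with dead DOT1L and report empty vector beside it.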